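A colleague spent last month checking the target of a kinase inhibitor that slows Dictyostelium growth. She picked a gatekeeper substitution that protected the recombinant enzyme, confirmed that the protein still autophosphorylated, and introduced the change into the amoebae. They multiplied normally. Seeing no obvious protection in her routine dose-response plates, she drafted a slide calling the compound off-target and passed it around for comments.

The slide is premature. Autophosphorylation and healthy growth can both persist with a weakened kinase. The amoebae may now depend on a backup that her compound also inhibits, offsetting any protection.

She should compare both enzymes on a separate substrate, without drug and per amount of protein. If the mutant is weak, she should replate both strains with a selective inhibitor of the likeliest backup and, separately, another target inhibitor that spares both backup and mutant. A lower mutant EC50 with only the former would suggest compensation, though it would not prove her target. Support for this explanation is still thin, so she should test whether restoring activity reverses that shift.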